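When does seeing nothing mean that nothing is there? Directly labelled antibodies reveal tumour cells in blood when their marker, cytokeratin, is plentiful, yet overlook most cells with little of it. Brighter, two-layer staining recovers many of those.

In the mouse brain, a trace of activating vector lights up scattered hippocampal neurons. That same trace can leave infected cerebellar Purkinje cells invisible, probably because they are harder to switch on. Both recipes are tuned to targets that respond easily.

**Exercise**

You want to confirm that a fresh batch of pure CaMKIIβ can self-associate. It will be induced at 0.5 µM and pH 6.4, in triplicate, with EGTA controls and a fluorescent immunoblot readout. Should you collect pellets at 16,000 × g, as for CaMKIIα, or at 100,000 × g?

**Solution**

The gentler spin is another recipe tuned to an easy target. β stands where the dim tumour cells and Purkinje cells stood, so a sound batch could be discarded as incapable. Brightening the blot would not help, because the loss occurs during separation.

Choose 100,000 × g. Induced β clusters largely remain suspended at 16,000 × g, probably owing to smaller size or lower density. First clear the stock at 100,000 × g for 45 minutes at 4 °C, so that existing aggregates cannot inflate the pellets. After induction, spin for 30 minutes at the same settings. The EGTA tubes measure any free kinase brought down, so look for a pelleted fraction above theirs.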